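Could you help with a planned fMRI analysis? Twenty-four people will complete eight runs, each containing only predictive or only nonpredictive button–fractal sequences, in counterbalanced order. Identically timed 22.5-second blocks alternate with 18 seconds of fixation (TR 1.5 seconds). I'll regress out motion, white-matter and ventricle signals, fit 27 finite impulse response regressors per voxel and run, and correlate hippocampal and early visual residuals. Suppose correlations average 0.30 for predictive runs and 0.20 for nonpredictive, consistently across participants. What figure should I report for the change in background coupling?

Consider what a patch of visual cortex experiences during a run. It is driven by fractals for 22.5 seconds, rests for 18, and is driven again, with its blood supply lagging by several seconds. The hippocampus follows the same schedule, so the two could correlate merely by responding to the same events. However, your 27 regressors span 40.5 seconds, exactly one cycle, and assume no response shape. Fitted per voxel and run, they remove the average onset, plateau and undershoot, even if these differ between regions or conditions.

What survives is each block's departure from that average. Both regions might adapt over a run, or respond more strongly to an occasional block. To explain your result, these departures would have to be shared between regions and contribute about 0.10 more correlation in one condition. With identical timing and each run's mean response removed, that is a lot to ask of the leftovers. Shared fluctuations in engagement may contribute, but those are part of what background coupling ordinarily measures.

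I also wondered whether the participant is still in the relevant state during fixation, which occupies 44% of each cycle. Because a run contains only one condition, each pause leads back to the same kind of sequence, with no opposing condition to bleed in. If coupling relaxes during the pauses, including them would most likely dilute the difference. It makes your figure a whole-run average, without undermining the comparison.

I would report an increase in background correlation of 0.10, from 0.20 in nonpredictive runs to 0.30 in predictive runs. That is about 0.11 in Fisher z units, with the exact value and confidence interval calculated from each participant's transformed correlations. Describe it as stronger hippocampal–visual background coupling during predictive runs, after removal of the mean evoked response.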